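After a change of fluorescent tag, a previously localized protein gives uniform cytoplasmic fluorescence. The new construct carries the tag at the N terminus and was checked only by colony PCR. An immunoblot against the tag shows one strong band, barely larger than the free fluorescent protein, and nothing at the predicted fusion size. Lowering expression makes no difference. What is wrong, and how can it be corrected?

Translation is most likely stopping just after the tag, because of a frameshift at the junction or a stop codon in the linker or cloning scar. An N-terminal tag is made first, so it still folds and fluoresces, but has nothing to target it. A shifted frame usually reaches a stop quickly, which fits your slightly enlarged band. Leaving in the tag's own stop codon gives much the same result, and colony PCR would miss all of these.

Sequence the plasmid before changing anything else. Use whole-plasmid sequencing, or a forward Sanger primer about 100 to 150 bases before the end of the tag. Translate the actual read from the tag's start codon into your gene, since a clone can perfectly match a faulty design. Check the insert's orientation too.

If only that clone is wrong, sequence two or three others. If the design is wrong, remove the stop or restore the frame by site-directed mutagenesis, or reassemble with a flexible glycine and serine linker of 10 to 15 residues. Keep a stop codon at the end of your gene.

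If the reading frame is intact, the next suspect is cleavage near the junction, although linker proteolysis often leaves some full-length fusion. Blot with an antibody against the target, or add a small C-terminal epitope. A separate, construct-dependent band near the target's size supports cleavage. Lyse directly in hot SDS sample buffer to limit cutting during preparation, and run the old fusion and free tag alongside.

For cleavage within the linker, change its composition or shorten it. If the protein has a processed N terminus, such as a signal peptide or transit peptide, place the tag after the processing site or at the C terminus.

The safest fallback is to take the construct that worked and swap only the fluorescent protein, preserving its position and linker. Confirm a full-size band before imaging again and, if you can, check that the fusion complements a mutant.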